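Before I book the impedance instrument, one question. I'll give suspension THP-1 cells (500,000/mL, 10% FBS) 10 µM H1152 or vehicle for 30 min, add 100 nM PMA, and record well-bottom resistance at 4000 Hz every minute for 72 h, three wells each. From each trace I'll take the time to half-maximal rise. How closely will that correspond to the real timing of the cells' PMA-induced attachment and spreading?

It should correspond well, as a population measure of attachment and spreading combined. At 4000 Hz, current mostly passes under and between cells, so resistance climbs as they make close contact and flatten.

I did wonder whether cells simply landing or multiplying could mimic that. But they should settle within roughly the first hour, and round, unattached THP-1 cells leave enough of a fluid gap that they add little resistance. PMA also largely stops their division, and untreated cells need roughly one and a half to two days to double anyway. Drift in equilibrated, humidified wells should be small beside the rise from a spreading layer, and both groups share it.

Reading every minute is ample for a process that takes hours, so variation between wells will probably limit your precision. Measure from PMA addition, using each well's own baseline and peak, and read the half-time as the midpoint of overall electrode coverage and contact. A consistent shift with H1152 would reflect a real change in that timing, so go ahead and book it.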